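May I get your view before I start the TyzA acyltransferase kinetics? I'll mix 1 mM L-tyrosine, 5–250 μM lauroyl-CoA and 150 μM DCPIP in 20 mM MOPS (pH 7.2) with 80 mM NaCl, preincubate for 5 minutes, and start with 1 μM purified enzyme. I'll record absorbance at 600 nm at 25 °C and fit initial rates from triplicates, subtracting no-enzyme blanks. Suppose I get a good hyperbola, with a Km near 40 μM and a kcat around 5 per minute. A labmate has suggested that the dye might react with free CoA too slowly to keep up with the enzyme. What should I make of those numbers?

Let's imagine that the numbers prove wrong despite clean blanks, and work backwards. A no-enzyme blank releases almost no CoA, so it cannot test detection. At saturation we make about 5 μM CoA per minute against 150 μM dye, so early detection is pseudo-first-order. Slow chemistry would produce a lag, after which bleaching catches up with production. It would reduce early slopes by about the same fraction at every substrate concentration, lowering kcat without creating a 40 μM plateau. To matter, the lag must occupy much of our fitting window, and we would then see the traces steepen. Straight early traces would largely dismiss your labmate's concern.

Next we consider the optics. With an extinction coefficient of roughly 20 per millimolar per centimetre, the dye starts near an absorbance of 3 in a 1 cm cuvette. Stray light of just 0.1% would then roughly halve our slopes while leaving a convincing hyperbola. With a path of 0.5 cm or less, this is minor.

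Finally, the blank cannot reveal enzyme-dependent hydrolysis of lauroyl-CoA, whether by TyzA or a contaminating thioesterase. That would need to supply perhaps 1 μM CoA per minute to matter. With purified transferase and 1 mM acceptor, transfer is the likelier source, and a tyrosine-free reaction would confirm it.

We can reasonably take these as the enzyme's apparent constants at 1 mM tyrosine, giving a kcat/Km of roughly 2,000 per molar per second, provided the traces are straight and the absorbance is within the instrument's linear range. Before starting, we should use a short path and add a known amount of CoA to the assay mixture. That one check gives both the dye's response time and the absorbance change per CoA needed to calculate kcat.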